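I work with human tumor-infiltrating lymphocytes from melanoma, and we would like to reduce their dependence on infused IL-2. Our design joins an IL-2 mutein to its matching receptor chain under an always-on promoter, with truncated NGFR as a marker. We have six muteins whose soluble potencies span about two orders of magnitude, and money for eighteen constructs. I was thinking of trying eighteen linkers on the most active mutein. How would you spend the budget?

Spend it on all six muteins with three linkers each, and make sure the weak, selective ones stay in. When cells constantly produce a cytokine attached to its receptor, the best soluble agonist can perform little better than starvation while a poor one sustains growth. You could spend all eighteen constructs on the wrong ligand. Nor can you count on proximity to make the muteins equivalent, because it says nothing about how long receptors remain usable.

Start by modeling the distance between the ends you will join. Choose three linkers that reach, including a glycine-serine and a CD25-derived design. A mutein that fails on one may work on another.

After transduction, take away IL-2, keeping fed and starved controls alongside. Read phospho-STAT5 as NGFR first appears, checking from about 15–18 hours, and repeat around day three. Examine NGFR-negative cells in the same wells, because muteins that recognize native receptors may activate them.

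Base your decision on this ratio:

Enrichment = NGFR-positive fraction on withdrawal day five ÷ NGFR-positive fraction on day one.

Advance constructs that enrich, maintain Bcl-2 and dilute a proliferation dye. An isolated phospho-STAT5 response is insufficient.

For those that disappoint, measure SOCS2, CISH and transgene RNA before considering higher affinity. Induction of both feedback genes after a brief signaling peak suggests shutdown by feedback. If the transgene is transcribed but signaling and those genes never rise, suspect an earlier block and compare surface with total fusion protein. NGFR staining cannot substitute for that measurement.

Then verify that your lead still responds to native IL-2, IL-7 and IL-15. Restrict expression to the population you intend to infuse, since autoreactive T cells carrying it could become more destructive.

I would tentatively expect a weaker mutein to win, but the basis is thin and comes from mouse cells. Repeat the screen across donors to learn which affinity suits yours.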